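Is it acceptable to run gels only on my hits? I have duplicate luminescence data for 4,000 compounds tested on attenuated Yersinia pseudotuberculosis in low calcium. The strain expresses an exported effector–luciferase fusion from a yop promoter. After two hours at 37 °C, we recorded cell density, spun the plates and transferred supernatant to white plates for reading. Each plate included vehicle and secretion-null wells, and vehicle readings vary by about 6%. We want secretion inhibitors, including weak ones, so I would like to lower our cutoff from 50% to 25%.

Yes, lower the cutoff and save the gels for hits.

This plan would be risky if your light measured promoter activity in the cells. Transcription falls through feedback that appears to need a strong secretion block, so weak inhibitors may give no signal at any cutoff. However, you read an exported fusion in the supernatant. If a third less is exported, you should get about a third less light above background, whether or not feedback engages. You already have a secretion measurement for every compound.

Work through the data in the usual way.

1. Inspect each plate for drift, edge effects and separation between controls. Null wells should be dim, since a high background suggests lysis or cell carryover.

2. Account for cell density, and flag wells with poor growth. Using controls from the same plate, calculate inhibition as 1 − (L_compound − L_null)/(L_vehicle − L_null), where L is luminescence.

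3. Compare the cutoff with the noise on that scale. If 6% is your standard deviation and background is low, 25% lies about four standard deviations from vehicle, which is reasonable.

4. Pick compounds whose duplicates agree, and retest them from fresh stock over a range of concentrations.

5. Add each one to supernatant from untreated cells. A drop in light there indicates luciferase inhibition or optical interference. Check bacterial viability separately.

6. Run gels of native secreted proteins for the survivors, loading equal cell equivalents. Look at both translocators and effectors, because substrates can respond differently.

7. Measure yop transcripts to classify the hits, keeping those with normal expression too. If transcripts fall, repeat at 37 °C in high calcium, with an lcrF deletion to show that a further decrease is detectable. A fall confined to low calcium suggests feedback. A fall in both suggests an expression effect, so check unrelated genes and virulence plasmid copy number.

8. Test translocation into host cells, watching for toxicity. Compounds acting only at that stage would need their own cell-based screen.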